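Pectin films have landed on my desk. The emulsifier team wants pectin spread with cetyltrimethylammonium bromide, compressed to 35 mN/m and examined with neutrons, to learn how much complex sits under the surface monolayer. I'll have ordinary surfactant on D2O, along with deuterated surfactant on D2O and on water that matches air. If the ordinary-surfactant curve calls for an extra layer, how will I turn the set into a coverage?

An extra layer in even one curve is my cue to test whether coverage can be shared. With spread hyperbranched polyethylene imine/dodecyl sulfate at 40 mN/m, deuterated surfactant on D2O reveals no patches, though the other two combinations together fit some 40% coverage. I can't assume pectin does likewise, but if its curves disagree, an automatic joint fit would bury that.

I'll start with one coverage, then let each curve take its own in turn, down to zero. Without a clear improvement, I keep the single value. With one, I first go back and vary the pectin depth profile and the fraction of its hydrogens that exchange with the water. A plausible shared model that removes the misfit wins. Otherwise I'll try separating just that curve, writing "no structures resolved" for a zero.

To call it an isotope effect, I'd need ellipsometry on repeat films at 35 mN/m, time-averaged and corrected for each bare liquid, to show a reproducible shift matching the fit. Short of that, the team gets the coverage and its supporting curves, with no cause attached.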